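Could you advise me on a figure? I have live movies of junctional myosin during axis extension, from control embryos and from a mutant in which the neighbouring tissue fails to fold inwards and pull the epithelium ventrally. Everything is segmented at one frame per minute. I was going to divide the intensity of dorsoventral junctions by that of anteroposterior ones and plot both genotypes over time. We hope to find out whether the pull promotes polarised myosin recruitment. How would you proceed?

That plot could credit the pull with recruiting myosin when it has only turned junctions that were bright already. Your controls may have their enriched junctions drawn neatly into the dorsoventral class while the mutant's remain oblique. Being 30° off axis costs a projected score half its value, and class ratios suffer from the same problem. Here is what I would do.

1. Line up the movies at the start of extension, and confirm the timing with something the mutation spares, such as an unaffected wave of divisions. Make sure reporter dosage and microscope settings agree.
2. Follow cell elongation, cell orientation and junction angles through time. Distrust your ratio wherever the genotypes diverge.
3. In every frame, fit each cell's mean junction intensities with I(θ) = m + a·cos2θ + b·sin2θ, taking θ from the anteroposterior axis.
4. Work out A = √(a² + b²) cell by cell. This matters more than anything else. If you average the coefficients first, poorly aligned cells cancel and look weakly polarised.
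5. Make A and dA/dt your main panels, counting each embryo once, and show mean junctional density beside them.
6. Give alignment another panel. Use δ = ½·atan2(−b, −a), the enriched junctions' tilt from dorsoventral, and show both |δ| and A·cos2δ. If the mutant falls behind only after projection, alignment is the likely explanation.
7. Scramble intensities among each cell's junctions and refit, for both genotypes. This reveals the amplitude you would get by chance, which matters most in dim early frames.

Different groups have reached different answers about mechanical recruitment, so check your own tissue by comparing rates of length and intensity change on junctions parallel to the pull. Density rising faster than in unstretched junctions at that stage supports enrichment, whereas equal density suggests that cells are offsetting dilution. Finally, give confidence intervals, because overlapping curves can conceal a small response.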